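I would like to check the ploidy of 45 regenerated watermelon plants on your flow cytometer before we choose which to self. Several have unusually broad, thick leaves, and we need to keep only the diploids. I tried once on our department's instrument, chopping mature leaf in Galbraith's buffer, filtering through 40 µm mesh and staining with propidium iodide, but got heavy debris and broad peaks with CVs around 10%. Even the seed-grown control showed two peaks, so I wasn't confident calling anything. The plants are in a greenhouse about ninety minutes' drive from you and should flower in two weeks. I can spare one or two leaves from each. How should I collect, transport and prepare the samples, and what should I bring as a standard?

Bring young leaves, cool and unfrozen, with a seed-grown diploid of the same cultivar as your standard. Your control's two peaks were probably normal 2C and 4C nuclei, if the second was at twice the fluorescence, because watermelon tissues endoreduplicate as they age. Mature leaf probably explains much of the debris too.

- Collect one or two small, still-expanding leaves that morning, from the vine you intend to self, since regenerants can be chimeric. Bring plenty of control leaf of the same age.
- Bag each sample with barely damp paper and a label. Use a cool box, keeping leaves off the ice packs. Ninety minutes is no problem.
- Prepare samples here. Chop 20 to 50 mg in 1 ml of ice-cold Galbraith's with 1% PVP for 30 to 60 seconds, using a fresh razor each time. Crushing and overchopping create debris.
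- Filter through your 40 µm mesh, add propidium iodide and RNase A at 50 µg/ml each, and leave on ice in the dark for 15 to 20 minutes.
- Run slowly, exclude doublets and collect at least 5,000 nuclei, aiming for CVs below 5%.

Try the control before chopping the rest. If its peaks stay broad, halve the tissue, then switch to woody plant buffer or the two-step Otto method.

Call ploidy from the lowest nuclear peak. Diploids have the control's 2C peak, whereas tetraploids start at 4C. Rerun the control every ten samples, and chop doubtful samples together with it to check alignment, always running them alone too. A small 2C peak with an unusually large 4C suggests a chimera, so test the spare leaf. Avoid tomato as an internal standard, because it falls close to watermelon's 4C.

The broad, thick-leaved plants may well be tetraploid, but test all 45. Book most of a day this week to leave time for repeats. As a fallback, guard cell chloroplast counts run about 10 to 12 per pair in diploids and nearer 20 in tetraploids.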